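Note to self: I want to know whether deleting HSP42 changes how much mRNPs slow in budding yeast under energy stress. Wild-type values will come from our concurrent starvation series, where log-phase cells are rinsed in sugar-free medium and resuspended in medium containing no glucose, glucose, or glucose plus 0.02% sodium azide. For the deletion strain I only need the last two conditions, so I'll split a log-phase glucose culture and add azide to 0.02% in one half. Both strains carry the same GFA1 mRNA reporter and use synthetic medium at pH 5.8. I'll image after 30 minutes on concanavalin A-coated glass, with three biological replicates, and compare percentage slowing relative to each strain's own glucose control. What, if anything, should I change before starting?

The two strains share a reporter, medium recipe, azide dose and imaging time, and each has its own glucose control. That normalisation should handle a modest difference in baseline mobility. Concanavalin A is common to both, and three biological replicates are a reasonable start provided you treat cultures, rather than tracks, as the replicates. Omitting the no-glucose condition is also fine if your claim is about azide.

The strains do not reach the microscope by the same route, though. Wild-type cells are rinsed without sugar and placed in fresh medium, while the deletion cells stay in the medium they grew in and never lose glucose. Genotype is therefore completely tied to handling.

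It is tempting to assume that each glucose control cancels this. It would if handling changed mobility by the same proportion with and without azide, but there are reasons to expect it to change the azide response itself. Yeast in glucose can make much of their ATP by fermentation, so blocking respiration may leave them only partly depleted. A sugar-free rinse could drain ATP and lower cytosolic pH just before azide arrives. The washed controls might recover fully while the washed, poisoned cells do not.

The medium could push the result in the other direction. Growing yeast acidify weakly buffered synthetic medium, so a culture that started at pH 5.8 may no longer be there. Azide enters mainly as uncharged hydrazoic acid, making the same 0.02% more potent at lower pH. You could therefore see either more or less slowing in the deletion strain without Hsp42 contributing at all, and more replicates would only make that difference look more convincing.

Put the deletion strain through the wild-type procedure, with the same sugar-free rinse and resuspension in fresh glucose medium with or without azide. Run it on the same days as the wild type, using the same batch of medium, and match the time from rinse to imaging. I can't say how large the handling effect would have been, but I am confident that this small change is needed before you attribute a difference to HSP42.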